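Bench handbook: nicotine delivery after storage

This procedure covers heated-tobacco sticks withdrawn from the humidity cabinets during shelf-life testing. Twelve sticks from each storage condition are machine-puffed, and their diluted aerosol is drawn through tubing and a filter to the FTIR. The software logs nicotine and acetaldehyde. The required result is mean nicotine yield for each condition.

1. Fit clean tubing and a fresh filter, because built-up condensate can increasingly trap nicotine, even on rigs where cigarettes read consistently.
2. Count the first stick. Discarding early sticks as conditioning favours a plateau that may be falsely low.
3. Retain sticks only while nicotine peaks alongside acetaldehyde and its yield holds, since delay or decline suggests trapping. Three or four is a provisional allowance, so verify it locally.
4. Clean and restart until all twelve are measured, then average the run means. This keeps fouling from masquerading as storage loss.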